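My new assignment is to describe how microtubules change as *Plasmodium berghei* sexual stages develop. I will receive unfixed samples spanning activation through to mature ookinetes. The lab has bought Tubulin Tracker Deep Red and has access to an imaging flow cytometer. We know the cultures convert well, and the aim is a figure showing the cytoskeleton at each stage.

It is tempting to stain everything alike and expect ookinetes, with roughly 60 subpellicular microtubules, to be brightest. That prediction is probably backwards. Cells up to 4 hours admit this dye, whereas intact 24-hour ookinetes show almost nothing, apparently because of an entry barrier. I could end up illustrating a loss that never happened.

The essential step is therefore to permeabilize the ookinetes lightly before they meet the dye. I'll start by enriching PBS with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. Once I've harvested and separated clumps through a 26-gauge needle, I'll hold back an untreated control. The other ookinetes will spend 2 minutes in that buffer with 250 µg/mL L-α-lysophosphatidylcholine, followed by a buffer wash. Early samples can go straight to staining. Anything between 4 and 24 hours I'll run both ways, as the barrier's onset is unknown.

Labeling takes 45 minutes at room temperature in the same buffer, with tracker at 1:2000 and Cy3-conjugated anti-P25. I'll then switch to Dulbecco's PBS free of calcium and magnesium, use a 40 µm filter and acquire. For females, zygotes and ookinetes, my gates will be P25, then circularity and aspect ratio, with no tubulin threshold. Late round cells could be unfertilized females or stalled zygotes.

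The support for all this is only qualitative, and results elsewhere vary, so I need to see for myself that treated ookinetes gain a peripheral signal the control lacks. Only a subset should light up, and I'll state its size. If it is tiny, I'll adjust dose and exposure to find the gentlest effective treatment that preserves shape.

My figure will contrast foci with arrays, without converting brightness into polymer content. Apparent defects will need fixed-cell immunofluorescence. The legend will call treated cells unfixed, since their viability and motility are unverified.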